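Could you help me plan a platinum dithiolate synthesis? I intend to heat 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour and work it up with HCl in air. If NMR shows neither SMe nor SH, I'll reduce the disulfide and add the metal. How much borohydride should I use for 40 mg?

Hold off on the borohydride. Those conditions remove one sulfur from your substrate and give mainly 2,8-bis(corannulyl)dibenzothiophene, which no reductant will turn into a dithiolate. It lacks SMe and SH signals just as the disulfide does, so it would pass your NMR test.

Get a high-resolution MALDI spectrum of a quenched sample. The dithiol is calculated at 714.148, the disulfide at 712.132 and the dibenzothiophene at 680.160. Check the isolated material by NMR as well, in case the ion is a fragment. Spend reductant and platinum only on material shown to retain both sulfurs.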